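When does "no difference" mean that nothing is wrong? Prostate cancer cells on a hormone blocker form stress granules, clumps of RNA and protein, more slowly after androgen receptor knockdown. Harsh chemical stress erases the delay, probably by making the receptor's help unnecessary. Conditions that strongly favour a response can disguise damage to its contributors.

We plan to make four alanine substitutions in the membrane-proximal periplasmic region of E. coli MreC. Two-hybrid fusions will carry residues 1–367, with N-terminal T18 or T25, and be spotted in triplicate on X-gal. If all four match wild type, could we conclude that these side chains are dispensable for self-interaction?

These fusions include the membrane anchor, which may favour association as harsh stress favours granules, either by concentrating them or by placing them among bridging partners. A substitution, like the knockdown, can then do unseen harm. Matching colour would not show dispensability. The established adjustment here is to the construct, rather than to a dose.

1. Clone residues 33–367 without a signal peptide, placing the domain in the cytoplasm with its membrane-proximal helices intact.
2. Keep the tags N-terminal and introduce each substitution into both fusions.
3. Verify strong wild-type colour against empty vectors, then compare mutants overnight at 30°C.
4. Immunoblot those that lose colour.
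5. Base the conclusion on the isolated domains, confirming affected and unaffected examples by crosslinking full-length MreC in cells.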